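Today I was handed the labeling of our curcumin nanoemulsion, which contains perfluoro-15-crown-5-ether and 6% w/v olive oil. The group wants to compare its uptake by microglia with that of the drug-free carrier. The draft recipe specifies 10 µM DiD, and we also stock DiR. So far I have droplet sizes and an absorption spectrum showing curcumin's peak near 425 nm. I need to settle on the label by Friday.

I should try DiR first and accept it only after comparing loaded and drug-free emulsions directly. DiD looks safe on paper, being excited over 200 nm from curcumin's peak, but that gap excludes only direct absorption and resonance energy transfer. In shared droplets curcumin can still dim DiD, and I would wrongly blame the microglia for taking up less. DiR seems to escape this, although the mechanism is unknown and the evidence is slim.

For each dye I will make both emulsions, keeping oil, cosolvent and processing identical. After resuspending, I will read triplicates neat and at 1:2, 1:4, 1:8 and 1:16 in water, with gain fixed, using 750/780 nm for DiR and 644/665 nm for DiD.

My deciding number is R = (loaded − blank)/(drug-free − blank). I expect DiD to fall below 1 even when diluted, since the droplets stay largely intact. If DiR matches 1 within the variation of independent batches, I will use it. If neither does, I will calibrate each formulation separately. This check still cannot guarantee equal brightness inside cells.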